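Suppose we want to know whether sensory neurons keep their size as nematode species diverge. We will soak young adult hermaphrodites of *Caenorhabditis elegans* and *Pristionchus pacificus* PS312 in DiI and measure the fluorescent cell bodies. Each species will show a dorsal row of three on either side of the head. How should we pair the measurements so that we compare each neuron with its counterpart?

Most of you would pair first with first and call both rows ASK, ADL and ASI. But follow the axons. The ADL-like one, which bypasses the amphid commissure and branches dorsally and ventrally, leaves the middle cell in *C. elegans* and the last cell in *P. pacificus*. Pair those two. The middle *Pristionchus* cell is then probably ASK, while the first, with two cilia on a bulbous base, is probably ADF. So compare ADL with ADL, offer the ASK comparison as tentative, and leave the remaining cells unpaired.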